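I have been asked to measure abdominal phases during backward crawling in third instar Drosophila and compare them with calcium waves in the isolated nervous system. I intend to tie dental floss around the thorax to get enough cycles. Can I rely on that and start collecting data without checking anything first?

Yes, the tie produces runs of backward waves in third instars, and it is the right default for short recordings. The figure quoted is 3–10 waves per bout. Without it I would be waiting on something that occupies under 1% of a larva's time and usually stops after a wave or two. And yes, the A1–A7 phases in tied larvae show no detectable difference from those of isolated backward waves, at roughly a tenth of a cycle per segment.

What I cannot assume is how many larvae of my genotype will respond, so I do need a pilot. I will knot a single filament around the thorax, starting with enough tension to dent the body without cutting it. About ten animals will each get 2 min of filming beforehand, 2 min tied and 2 min after removal. I am looking for at least three backward waves in a row, followed by normal crawling once the floss is off. Otherwise I will change tightness and position on new larvae, keeping repeated head touch as the next thing to try.

For the real recordings, the floss stays on. Each larva goes into a dish coated with 0.8% agarose, which I invert and leave for 30 s. I then film the denticle bands for 1–2 min at 30 frames per second and track A1–A8 by hand. Adjacent band distances give me contractions for A1–A7, with nothing for the thorax.

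Phase comes from each segment's multitaper coherence with A7 at the dominant frequency. Multiplying the cycle fraction by the period gives a delay, but seconds would mislead in this comparison, since larvae cycle in about 2 s and isolated preparations in about 6 s.

I will run the pilot first and, once it passes, compare the preparations in cycle fractions, call the crawling induced and state the proportion responding.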